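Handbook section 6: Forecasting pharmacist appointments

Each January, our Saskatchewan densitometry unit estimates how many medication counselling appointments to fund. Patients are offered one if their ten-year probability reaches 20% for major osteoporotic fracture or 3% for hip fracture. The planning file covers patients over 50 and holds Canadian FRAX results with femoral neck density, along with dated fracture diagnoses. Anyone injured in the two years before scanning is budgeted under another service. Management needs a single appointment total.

1. Tally each patient's separate, clinically diagnosed low-trauma fractures, omitting skull, neck, hand, ankle and foot injuries. Mark vertebral ones. FRAX ignores number and site, so a forecast from raw scores will fund too few appointments.
2. Confirm that prior fracture was entered wherever one qualifies, because the factors below build on that answer.
3. For two or more fractures, multiply major fracture risk by 1.3, once only, and hip risk by 1.7. For a solitary clinical vertebral fracture, multiply major fracture risk alone by 1.3. Bone density does not capture these excesses.
4. Leave everyone else unchanged, including patients with one hip fracture, since their predictions already hold reasonably well.
5. Only now count those reaching either threshold. A patient with three fractures and 1.9% hip risk moves to 3.2% and needs a slot.
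6. Submit that total, with the unadjusted count as a sensitivity check. The factors come mainly from women and lack outside validation. Recount with hip factors of 1.3 and 2.1 to see how much their uncertainty affects the budget.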